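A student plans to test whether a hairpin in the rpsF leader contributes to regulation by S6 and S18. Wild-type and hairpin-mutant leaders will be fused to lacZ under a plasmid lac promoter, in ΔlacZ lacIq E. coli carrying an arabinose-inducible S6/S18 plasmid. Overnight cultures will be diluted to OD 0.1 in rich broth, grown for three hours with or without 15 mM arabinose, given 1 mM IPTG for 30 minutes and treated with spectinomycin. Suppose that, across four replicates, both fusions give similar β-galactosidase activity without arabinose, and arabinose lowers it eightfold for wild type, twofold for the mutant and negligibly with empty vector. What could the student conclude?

The comparison depends on the measured enzyme having been made while S6 and S18 were present. β-Galactosidase is stable, so leakage from a plasmid lac promoter during overnight growth could leave a background that arabinose cannot repress. That would make repression look weaker than it is.

The design and the numbers both limit this effect. LacIq keeps basal expression low, three hours of growth dilutes the inherited enzyme, and the IPTG pulse adds much more. The eightfold fall in wild type also means that any unrepressible background is at most one-eighth of its activity without arabinose. For a mutant that was really repressed eightfold to appear repressed only twofold, its background would have to be roughly 43% of its total activity. With the same promoter, host and handling, and similar activity without arabinose, such a difference is implausible. Leakage might understate the wild-type repression, but it would not explain the contrast.

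Overproducing ribosomal proteins could also depress translation generally, which the empty vector would not reveal. However, both fusions experience the same overproduction, so a general burden cannot account for their fourfold difference in response. It could contribute to the mutant's remaining twofold fall, which therefore need not represent residual specific regulation.

The student can conclude that the mutated hairpin region contributes substantially to repression by S6 and S18, since altering it reduces repression from eightfold to twofold while leaving unrepressed expression intact. The empty vector shows that arabinose itself is not responsible. Showing that base pairing matters, as opposed to the particular nucleotides changed, would take a compensatory mutation, and showing that the proteins contact the hairpin would take a binding assay.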